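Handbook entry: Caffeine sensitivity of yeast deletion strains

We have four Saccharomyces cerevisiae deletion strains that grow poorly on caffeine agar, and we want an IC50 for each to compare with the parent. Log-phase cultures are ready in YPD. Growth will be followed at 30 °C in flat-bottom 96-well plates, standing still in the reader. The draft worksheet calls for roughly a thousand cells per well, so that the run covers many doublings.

Raise that inoculum. A thousand founders suggest only 3% sampling error, but yeast sink and divide in place, forming separate microcolonies. The beam covers only part of the floor, so readings depend on colony positions and identical wells disagree. You need a continuous lawn.

1. Aim for a final starting OD600 near 0.01, based on a standard spectrophotometer. This value and the volume below come from one laboratory, so pilot several densities, with at least four wells each. Keep the lowest giving overlapping curves and uniform coverage. Distrust 0.001 or less until tested.
2. Prepare ten twofold caffeine dilutions, with final concentrations starting at twice the agar dose, to span the response. Include untreated wells for every strain.
3. Combine 100 µL of double-strength cells (OD600 0.02 for a final 0.01) with 100 µL of double-strength caffeine. Pipette gently three to six times. Keep the full 200 µL, because cells mound in smaller volumes.
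4. Read every 15–30 minutes with shaking off, since simple agitation can clump cells.
5. Inspect the well bottoms after about a day, including treated wells that grew. Separate colonies call for more cells, mounds for more volume or fewer reads, and hollow centers for gentler, more thorough mixing. Check these before blaming evaporation or dispensing.
6. Take all ODs when the untreated parent leaves exponential growth, usually at 16–20 hours. Divide by each strain's own untreated OD to allow for baseline growth differences. Growth rates can hide sensitivity, because strongly inhibited wells give no usable rate.
7. Fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where y is normalized OD, x is log10 concentration and H is the slope.

A one-day run can miss slight resistance. If a phenotype may depend on oxygen, check it in a shaken flask.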